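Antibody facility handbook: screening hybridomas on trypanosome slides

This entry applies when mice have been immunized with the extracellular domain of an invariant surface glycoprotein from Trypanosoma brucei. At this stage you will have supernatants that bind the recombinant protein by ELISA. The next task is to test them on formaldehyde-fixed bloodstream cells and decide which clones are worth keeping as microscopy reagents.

1. Dilute the culture into five volumes of ice-cold PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose. Cooling must come first, because fixation at 37°C apparently seals the VSG coat over shorter proteins, making good clones look useless. Glucose discourages coat shedding.
2. Pellet and wash at 4°C to remove serum without rewarming.
3. Resuspend in cold buffer, add an equal volume of ice-cold 6% paraformaldehyde, and keep at 0°C for 10 minutes. This is thought to preserve openings for antibodies. Triton will not repair a warm-fixed batch.
4. Wash twice to remove fixative and attach the cells to poly-lysine. Block for an hour in 5% BSA with 0.1 M methylamine to reduce background, then apply supernatants.
5. Validate each batch with a known ISG-70 antibody. VSG and permeabilized tubulin stain even when buried targets are inaccessible.
6. Compare promising clones on cold-fixed and warm-fixed cells, with and without 0.1% Triton. The temperature effect rests on images of two proteins, so each new antibody needs its own check.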